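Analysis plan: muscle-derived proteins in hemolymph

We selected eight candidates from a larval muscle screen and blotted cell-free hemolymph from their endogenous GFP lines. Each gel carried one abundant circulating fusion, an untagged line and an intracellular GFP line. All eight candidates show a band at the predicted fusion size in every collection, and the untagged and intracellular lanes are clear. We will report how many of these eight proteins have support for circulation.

A panel of comparably tagged, known circulating proteins is needed when blank lanes might be counted against a list, because these blots can miss half or more of real circulating proteins. Here every candidate produced a band, so there are no misses to explain and a sensitivity estimate would change no call. We will therefore use the existing controls and score as usual, requiring a reproducible band of the right size, absent from untagged larvae and above leakage. We will report all eight as supported, without adding a panel.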